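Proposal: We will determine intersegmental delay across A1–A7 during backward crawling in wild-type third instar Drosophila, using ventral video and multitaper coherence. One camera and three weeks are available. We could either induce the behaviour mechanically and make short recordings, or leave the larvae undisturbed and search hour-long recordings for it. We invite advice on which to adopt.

Review: This analysis depends on the length of each episode as well as the total collected. Watching longer increases the number of rare events without making the typical one last any longer. Since spontaneous backward crawling mostly stops within two waves, the hour-long films could consume your three weeks and leave few analysable bouts.

I recommend induction, but a poke is too fleeting. Specify one filament of dental floss, tied around the thorax and kept on, which yields 3–10 waves per bout. Its action is unexplained, but on limited evidence the abdominal phases are not detectably different from those of isolated nervous systems. Set aside time to find a tightness that indents the body while preserving peristalsis. Then film each larva for 1–2 minutes, retain straight bouts of at least three waves, and describe the behaviour as constriction-induced.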